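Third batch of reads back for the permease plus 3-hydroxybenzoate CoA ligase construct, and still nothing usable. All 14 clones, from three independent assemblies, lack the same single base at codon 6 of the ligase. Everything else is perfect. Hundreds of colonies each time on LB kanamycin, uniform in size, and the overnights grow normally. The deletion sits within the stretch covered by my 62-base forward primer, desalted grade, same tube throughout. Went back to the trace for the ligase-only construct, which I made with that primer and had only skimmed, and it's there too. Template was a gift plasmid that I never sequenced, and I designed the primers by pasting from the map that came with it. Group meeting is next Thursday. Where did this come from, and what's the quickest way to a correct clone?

The deletion is almost certainly in the forward primer, most likely in the sequence you ordered. Ordinary synthesis errors in a desalted 62-mer would vary between clones, as would mutations selected by toxicity.

Compare the sequence on the tube or order sheet with an independent database entry for the ligase, translating from the start codon. If the base is missing, it was a pasting slip or an error in the map. If the order is correct, a faulty synthesis is next likeliest, and the supplier should replace it. The gift plasmid is an unlikely source because the primer overwrites that stretch, but send it for whole-plasmid sequencing anyway.

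The quickest fix is to repair a clone you already have. Today, order short back-to-back primers that restore the base. Amplify the whole plasmid from about 1 ng with a high-fidelity polymerase for 25 cycles, treat with kinase, ligase and DpnI, and transform. The same pair will repair the ligase-only construct if both binding sites are shared. Sequence three or four clones of each, which should take four or five working days in all.

Order a corrected, PAGE-purified assembly primer too, so you can reassemble if the PCR fails. Your healthy colonies have never made active ligase, so keep expression repressed, with 0.5% glucose for a lac-controlled promoter, and pick some small colonies too. If the repair works for the ligase alone but keeps failing with the permease, leaky expression of the pair may be turning trace aromatic acids in LB into dead-end thioesters that trap CoA. In that case, try adding an enzyme that consumes the thioester to the same plasmid.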